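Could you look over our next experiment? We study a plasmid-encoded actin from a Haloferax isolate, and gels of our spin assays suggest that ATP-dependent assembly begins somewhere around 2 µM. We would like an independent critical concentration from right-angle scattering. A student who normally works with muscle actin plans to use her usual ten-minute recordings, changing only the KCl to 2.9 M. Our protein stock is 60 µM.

The change most likely to matter is adding a crowder. Muscle actin brightens within minutes, but a haloarchaeal homolog may stay at baseline for hours despite pelleting well.

Have her prepare nucleotide-free protein in 2.9 M KCl, 5 mM MgCl₂, 10 mM HEPES at pH 7, 0.2 mM EGTA and 0.5 mM TCEP. She should first test 8 µM protein plus 3 mM MgATP, both plain and in 17.6% PEG 8000, with corresponding ADP and buffer controls. Keep the final salt constant and watch for crystallization. That percentage has support from just one protein, so choose whatever separates ATP cleanly from a quiet ADP control, including no PEG at all.

Replace the short recordings with three-hour tube incubations at 37 °C, covering 0.25 to 8 µM. Collect intensities at 315 nm and confirm that later readings agree. After subtracting matched blanks, fit I = b + m·max(0, C − Cc) against total concentration C.

Publish this apparent Cc beside your PEG-free spin value, since crowding can change it. Avoid interpreting kinetics, because PEG can stabilize otherwise dynamic filaments.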